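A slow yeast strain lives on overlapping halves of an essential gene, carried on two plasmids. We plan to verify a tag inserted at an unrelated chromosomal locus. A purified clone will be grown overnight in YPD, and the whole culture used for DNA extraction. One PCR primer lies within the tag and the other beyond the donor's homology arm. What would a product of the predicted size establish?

Leftover donor DNA cannot give that product, because one primer lies outside it.

The overnight raises a subtler issue, since expanding impaired cells enriches any that have recovered. Such yeast can regain full-length protein in one nonselective night, probably by recombination between plasmids, and measurements of the split protein's defects then come out too mild.

That may well happen in this tube. However, recovered cells inherit the same chromosomal tag locus as the rest of the clone, so their abundance cannot change the answer. No cells from the tube go on to another experiment.

Grow the culture in YPD, extract the DNA and run the PCR as usual. The predicted band would establish that the tag adjoins the intended chromosomal sequence at that junction.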